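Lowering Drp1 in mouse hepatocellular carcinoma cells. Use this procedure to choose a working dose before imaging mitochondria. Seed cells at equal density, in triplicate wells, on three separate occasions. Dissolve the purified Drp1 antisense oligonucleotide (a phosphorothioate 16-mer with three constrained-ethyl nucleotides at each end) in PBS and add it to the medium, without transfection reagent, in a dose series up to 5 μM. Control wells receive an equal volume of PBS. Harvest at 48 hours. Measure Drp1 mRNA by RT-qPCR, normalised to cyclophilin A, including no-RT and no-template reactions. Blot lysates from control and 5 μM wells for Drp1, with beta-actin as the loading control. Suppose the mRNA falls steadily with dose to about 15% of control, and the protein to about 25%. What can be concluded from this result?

Picture what the cell meets. Within minutes, the phosphorothioate backbone sticks to surface proteins, and over hours it is endocytosed without needing transfection reagent. The modified ends resist nucleases while a little escapes the endosomes and directs RNase H1 to Drp1 RNA. Existing protein then decays or is diluted by division, so at 48 hours we can reasonably have 15% of the message and 25% of the protein.

Could the cell simply be reacting to micromolar oligonucleotide, whatever its sequence? PBS doesn't control for that, and such exposure can shift gene expression. But we would need a nearly sevenfold fall relative to cyclophilin A, plus a fourfold protein fall relative to actin. Nonspecific stress is unlikely to do both, whereas targeted cleavage predicts exactly this. Smaller effects on other fusion or fission genes would matter mainly when we interpret mitochondrial shape.

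We can conclude that free uptake gives dose-dependent Drp1 knockdown, and that 5 μM for 48 hours is a reasonable working condition, provided the cells look healthy. It is the dose at which we have confirmed protein loss, so a lower one would need its own blot. When we image at that time, a chemistry-matched non-targeting oligonucleotide will help attribute any shape change to Drp1.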